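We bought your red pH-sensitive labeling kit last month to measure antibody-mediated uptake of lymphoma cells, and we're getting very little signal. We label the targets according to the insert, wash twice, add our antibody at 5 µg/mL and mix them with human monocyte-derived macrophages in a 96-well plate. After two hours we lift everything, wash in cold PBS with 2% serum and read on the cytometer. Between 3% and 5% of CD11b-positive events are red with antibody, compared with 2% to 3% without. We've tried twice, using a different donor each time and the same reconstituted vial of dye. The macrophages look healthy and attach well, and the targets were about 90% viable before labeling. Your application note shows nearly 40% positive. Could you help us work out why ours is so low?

Poor labeling is my first suspect, since both runs shared one vial. Before using another donor, compare labeled targets at pH 7.4 and pH 4.5 to 5, where they should be much brighter.

- If they stay dim, check the laser and filter, then relabel with fresh dye in protein-free, amine-free buffer. Reactive dye degrades with moisture, so use anhydrous DMSO and single-use aliquots.
- If they brighten, suspect weak opsonization. Confirm your antibody binds after labeling, and include rituximab on Raji cells as a positive control.
- If that control is also low, signal may be fading during harvest. Image the wells before lifting, then read promptly without fixing, which abolishes the pH gradient.

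If fresh dye also fails, send us the lot number and plots, and use CFSE-labeled targets meanwhile.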